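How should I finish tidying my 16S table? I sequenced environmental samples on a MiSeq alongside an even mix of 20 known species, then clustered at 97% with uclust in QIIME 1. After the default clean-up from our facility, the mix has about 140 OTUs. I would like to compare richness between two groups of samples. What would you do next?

Surplus OTUs arise when chimeras, read errors and contaminants form their own clusters, and uclust can leave hundreds. Don't raise your abundance cutoff until you get 20. The mix's members are plentiful enough to survive that, but many real environmental taxa are not. Start by dropping OTUs below 0.005% of all reads, and inspect what your real samples lose at nearby cutoffs. If the mix stays several times too rich, check its extras for mosaics of reference sequences and matches to other libraries. Then reprocess everything with UPARSE, mothur or a denoiser.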